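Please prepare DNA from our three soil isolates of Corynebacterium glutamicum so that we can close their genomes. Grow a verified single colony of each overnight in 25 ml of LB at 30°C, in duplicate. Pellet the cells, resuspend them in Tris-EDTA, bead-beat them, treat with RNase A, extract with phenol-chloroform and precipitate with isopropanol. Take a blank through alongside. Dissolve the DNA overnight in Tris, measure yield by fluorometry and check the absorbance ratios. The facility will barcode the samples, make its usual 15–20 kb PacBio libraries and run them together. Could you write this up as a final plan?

Closing these genomes depends on reads long enough to span the ribosomal operons and insertion sequences, and a 15–20 kb library needs starting DNA comfortably longer than that. Bead-beating is attractive because Corynebacterium has a tough, mycolic acid-containing envelope, but it is routine for PCR and short-read sequencing, where broken DNA hardly matters. Here I expect that beating hard enough to open the cells would leave much of the DNA near or below the library size. Fluorometry and absorbance ratios could look excellent regardless, so the damage might go unnoticed until the samples reached the facility.

The rest worries me much less. C. glutamicum grows adequately in LB at 30°C, and 25 ml should supply ample DNA. Verified colonies and the blank address contamination, while the ratios should flag substantial phenol carryover. Its moderate GC content poses no special problem, and three genomes of roughly 3.3 Mb can easily share a run. Gentler lysis does risk a low yield, because this organism is fairly resistant to lysozyme, but a long, concentrated digestion followed by detergent will probably suffice, and the duplicates give me some margin.

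I will therefore replace bead-beating with enzymatic lysis. I will grow each isolate overnight in duplicate, resuspend the pellets in Tris-EDTA with 20 mg/ml lysozyme and RNase A for two to three hours at 37°C, then add SDS to 1% and proteinase K to 0.2 mg/ml and hold at 55°C until the suspension clears. With the blank alongside, I will extract with phenol-chloroform by slow inversion, transfer with wide-bore tips, precipitate with isopropanol, wash with ethanol and dissolve overnight in Tris. Besides measuring yield and ratios, I will check length by pulsed-field electrophoresis, and send each isolate for barcoding once most of its DNA runs above about 40 kb.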